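How much can a reassuring marker promise?

Pig airway cells grown for many passages in ordinary air can look healthy and carry all the expected identity markers. Asked to form a mature airway lining, they almost always fall apart, whereas similar-looking cells grown in low oxygen can succeed. Nobody knows why.

Receptor biologists often take entry of the dye ethidium as proof that the P2X7 receptor has opened its large membrane pore. Some cells, however, admit ethidium by an unidentified route while excluding a bigger dye that the full pore would pass.

The biology differs, but each time an easy test is credited with the result of a harder one.

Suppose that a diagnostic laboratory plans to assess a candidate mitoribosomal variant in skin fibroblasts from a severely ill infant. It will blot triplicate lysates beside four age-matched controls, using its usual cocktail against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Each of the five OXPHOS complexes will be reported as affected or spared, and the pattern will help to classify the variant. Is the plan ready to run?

The word "spared" claims a working complex, while a band shows only that one protein is present. Whatever else the complex needs goes untested. For complex IV, MT-CO2 is the identity marker or the small dye, and enzyme activity is the harder test.

Although mitoribosomes make MT-CO2, it can remain at control levels in fibroblasts that are deficient in complex IV, even when the disease is fatal. Residual synthesis may be enough to maintain a long-lived protein, but that idea is untested, and the frequency of the problem is unknown. With only NDUFB8 low, the laboratory could report isolated complex I deficiency and wrongly doubt the variant.

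The plan therefore needs two additions. Blot the nuclear-encoded complex IV subunit COX4, on its own membrane because at about 17 kDa it runs near NDUFB8. Then measure respiratory chain enzyme activities, whatever the bands show. Complex IV is spared only if activity and several subunits are normal. With just a normal MT-CO2 band, the report should say "undetermined" and count nothing against the variant.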